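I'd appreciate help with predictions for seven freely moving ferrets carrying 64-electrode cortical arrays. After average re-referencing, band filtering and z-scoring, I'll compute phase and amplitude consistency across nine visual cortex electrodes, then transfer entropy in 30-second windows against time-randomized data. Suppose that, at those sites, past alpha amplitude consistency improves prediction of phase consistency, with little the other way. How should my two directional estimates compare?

In the alpha band, transfer entropy from amplitude consistency to phase consistency should be the larger estimate and should sit clearly above its time-randomized baseline. The reverse estimate should be smaller and close to its own baseline.

Transfer entropy measures how much one signal's past reduces uncertainty about another's next value, beyond what the second signal's own past already tells you. If earlier amplitude consistency adds that kind of information about phase consistency, the amplitude-to-phase estimate will capture it. If earlier phase consistency adds little about amplitude consistency, there is little for the reverse estimate to capture. It need not be exactly zero, because estimates from finite windows carry some bias.

Could the choice of nine electrodes out of 64 determine the direction? Location and spacing can affect both consistency measures, since close neighbours share more signal and different regions may behave differently. To change your prediction, though, the electrodes analysed would have to sample somewhere with a different relationship from the one you have supposed. Here you have specified the relationship at these very sites, and both directions are calculated from the same electrodes over the same windows. Electrode choice would matter for a claim about the whole cortex, but it does not alter the expected result for this patch of visual cortex.

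A 30-second window contains roughly 300 alpha cycles, so individual estimates will be somewhat noisy and occasional windows may show the opposite ordering. Subtract each direction's randomized baseline, average across windows within each ferret, and compare the two directions as seven paired values. The amplitude-to-phase value minus the phase-to-amplitude value should be positive in most or all animals, with a size that depends on how strong the predictive relationship is.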